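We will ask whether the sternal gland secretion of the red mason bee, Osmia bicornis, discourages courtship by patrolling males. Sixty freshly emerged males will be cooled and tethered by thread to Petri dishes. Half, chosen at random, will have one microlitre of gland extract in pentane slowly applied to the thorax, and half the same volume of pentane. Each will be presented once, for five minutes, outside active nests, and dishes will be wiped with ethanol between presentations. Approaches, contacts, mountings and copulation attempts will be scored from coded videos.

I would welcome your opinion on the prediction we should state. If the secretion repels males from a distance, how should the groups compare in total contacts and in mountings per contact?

The natural prediction is that extract-treated males will receive fewer contacts, because patrolling males turn away before touching them. Mountings per contact describe a later decision and should be similar if the secretion acts only at a distance.

Could the handling undo that comparison? Cooling and tethering may change a bee's attractiveness, but both groups share them, and a microlitre of pentane evaporates within seconds. The tethered males may also release some secretion of their own. That would erase the contrast only if it already repelled visitors almost maximally, which is unlikely in freshly emerged males, and randomisation spreads it across both groups.

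The prediction therefore holds. State that the extract group will receive fewer total contacts, with fewer close approaches or more approaches broken off, and consequently fewer mountings and copulation attempts overall. Distant repulsion requires no change in mountings per contact. A fall in that ratio would suggest additional deterrence at close range, so make contacts per tethered male your primary outcome.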